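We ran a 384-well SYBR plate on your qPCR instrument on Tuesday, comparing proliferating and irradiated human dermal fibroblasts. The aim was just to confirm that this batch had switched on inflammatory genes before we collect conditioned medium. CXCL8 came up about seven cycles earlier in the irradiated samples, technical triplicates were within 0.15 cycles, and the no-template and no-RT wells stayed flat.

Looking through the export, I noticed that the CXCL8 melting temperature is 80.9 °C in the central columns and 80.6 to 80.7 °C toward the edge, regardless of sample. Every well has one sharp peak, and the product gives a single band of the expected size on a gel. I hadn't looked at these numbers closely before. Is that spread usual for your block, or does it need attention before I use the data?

That spread is normal for a 384-well block, and you can use the data as they are. A difference of 0.2 to 0.3 °C that follows well position regardless of sample reflects the slight temperature variation between the centre and edges. It doesn't call for recalibration or a repeat plate.

One sharp peak per well, a single band of the right size and flat controls are good evidence of a specific product, and your triplicates are tight. Seven cycles corresponds to roughly 130-fold induction, assuming near-perfect efficiency and similar input, which is far beyond anything that small temperature difference could produce. Normalise to your reference genes as usual for the figure you report.

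This batch has clearly switched on CXCL8, so go ahead and collect the conditioned medium. Count the cells at collection so that you can match it to the proliferating control by cell number.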